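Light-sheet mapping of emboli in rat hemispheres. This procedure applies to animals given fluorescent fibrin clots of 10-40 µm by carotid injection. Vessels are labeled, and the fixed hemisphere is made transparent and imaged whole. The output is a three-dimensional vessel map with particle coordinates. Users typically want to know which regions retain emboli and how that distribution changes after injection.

Most users first propose harvests spread over a week, trusting whole-hemisphere imaging to find every clot. However, small fibrin clots can be gone from rat brain in a day, and searching more tissue cannot recover them.

1. Pilot harvests at 0, 1, 3, 6 and 24 hours. Clearance timing is poorly documented and may vary with the preparation.
2. Co-inject a sparse, known dose of non-degradable microspheres in a second color. Reject hemispheres with few or none, because delivery probably failed.
3. Test both particles in your processing reagents, and confirm both in the time-zero brains. Some solvents dissolve polystyrene or quench dyes, which would mimic biological loss.
4. Calculate retention as clots per microsphere divided by the time-zero value for the same region. This adjusts for delivery, although broken clots can raise the count.
5. Set the main harvests before clots become scarce, since an empty volume has no distribution to map. Report the volume searched if none appear.
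6. Use microspheres alone for maps spanning days. They persist, but their behavior does not represent fibrin.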